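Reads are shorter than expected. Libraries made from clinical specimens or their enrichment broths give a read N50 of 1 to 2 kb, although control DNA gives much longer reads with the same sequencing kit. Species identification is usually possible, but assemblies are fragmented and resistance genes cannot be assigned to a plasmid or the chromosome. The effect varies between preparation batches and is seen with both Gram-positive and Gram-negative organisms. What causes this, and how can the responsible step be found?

The DNA is most likely being fragmented before library preparation, during extraction or specimen handling. Long control reads largely clear the kit and flow cell, while batch variation across both Gram types suggests a shared step. The main candidates, in order, are:

- Harsh lysis or shearing. Bead beating is the usual culprit, with vortexing and columns contributing. Shorten and standardise the beating, or use lysozyme (plus lysostaphin for staphylococci) followed by proteinase K and magnetic bead purification.
- Nuclease activity. DNase left from host depletion can attack microbial DNA at lysis. Wash the pellet thoroughly, inactivate the enzyme as specified, and proceed straight into lysis buffer.
- DNA that is already degraded. Delayed processing, freeze-thaw cycles and overgrown broths release short host and bacterial fragments. Use fresh material and wash the cells before extraction.
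- Too little DNA for a rapid kit. Excess transposase relative to DNA shortens fragments. Quantify by Qubit and match the recommended input, since absorbance often overestimates it.

Start with the existing data by comparing human and bacterial read lengths, and checking batch N50 against operator, storage time and input. Short human reads alongside long bacterial reads call for better host depletion. Then run retained extracts from good and bad batches on a genomic TapeStation or agarose gel. A low smear places the damage at or before extraction, whereas DNA mostly above 20 kb implicates library input or handling.

To locate the step, split one fresh broth between the current method, the method without host depletion (if used), and gentle enzymatic lysis. Process a fresh colony suspension alongside, and compare sizes before and after cleanup. Incubating intact control DNA with a little extract in magnesium-containing buffer at 37°C for 30 minutes, beside a buffer-only control, will reveal residual nuclease.

Aim for a read N50 above roughly 8 to 10 kb. A 0.5-volume bead cleanup can remove short fragments from existing extracts at some cost in yield. If plasmid assignment remains ambiguous, sequence a gently extracted subculture.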